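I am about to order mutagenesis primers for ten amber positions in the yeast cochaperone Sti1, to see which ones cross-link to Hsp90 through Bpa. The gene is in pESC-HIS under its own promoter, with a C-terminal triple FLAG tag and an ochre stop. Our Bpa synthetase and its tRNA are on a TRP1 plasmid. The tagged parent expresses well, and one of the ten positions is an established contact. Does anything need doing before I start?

You can order the primers and keep your vector. The backbone that calls for repair is the related pESC-LEU, whose LEU2 marker region includes a leucine tRNA gene reported to interfere strongly with Bpa incorporation. That gene travels with the DNA upstream of LEU2. Your markers are HIS3 and TRP1, so the problem does not arise.

Make the established contact and two other mutants first, with a single amber codon in each. Grow them alongside the parent, with and without 0.5 mM Bpa, and blot for FLAG. Full-length mutant protein should depend on Bpa. A strong band in its absence means background readthrough.

Next, expose the cells to 365 nm light on ice, giving about 54 kJ per square meter over 15 minutes, and keep unexposed portions. When the established contact produces a shifted band that needs both Bpa and light, move on to the other seven mutants. Treat blank positions cautiously, since Hsp90 must come within about 3 angstroms of the probe to be captured.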